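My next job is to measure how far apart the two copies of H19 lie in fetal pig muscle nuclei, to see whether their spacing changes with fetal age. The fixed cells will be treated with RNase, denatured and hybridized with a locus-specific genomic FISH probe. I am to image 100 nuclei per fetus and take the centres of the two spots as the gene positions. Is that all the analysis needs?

H19 makes me pause, because in RNA FISH on this tissue about three quarters of its single spots lie away from both loci. That matters when a transcript stands in for its gene. My slides will be RNase-treated and denatured, so the probe will detect the DNA itself, and I have no RNA tag to validate. I'll select nuclei with two distinct signals, calculate the 3D distance between their centres using calibrated voxel sizes, and allow for nuclear size when comparing ages. I'll use the spots as gene positions, as planned.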